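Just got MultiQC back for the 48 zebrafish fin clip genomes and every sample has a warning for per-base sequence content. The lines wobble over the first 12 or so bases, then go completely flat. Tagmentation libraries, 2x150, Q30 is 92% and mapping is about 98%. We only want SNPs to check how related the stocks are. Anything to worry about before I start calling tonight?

No, go ahead and call. That wobble is the normal signature of tagmentation: Tn5 has a mild sequence preference where it inserts, so base composition is uneven at the start of the reads. Those bases are real genomic sequence and don't need clipping, and your Q30 and mapping rates are both good.

Before launching, confirm that duplicates are marked and each fish has its own sample name in the read groups. Glance at depth too, since it determines the method. At around 10x or more, joint calling with bcftools or GATK is fine. At around 5x or less, I'd use genotype likelihoods from ANGSD with NgsRelate and PCAngsd, because missed heterozygotes distort relatedness.

For called genotypes, a reasonable start is biallelic SNPs on the 25 chromosomes with QUAL of at least 30, under 10% missingness and minor allele frequency above 5%. Drop sites above twice the median depth to remove collapsed repeats. Use an LD-pruned set for PCA, then the unpruned set for pairwise Fst between stocks and KING kinship between individuals, all available in PLINK 2.

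Expect kinship near 0.25 for full siblings, while a value near 0.5 suggests a duplicated sample or a nearly clonal line. Negative values between stocks are common and usually just reflect their divergence.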